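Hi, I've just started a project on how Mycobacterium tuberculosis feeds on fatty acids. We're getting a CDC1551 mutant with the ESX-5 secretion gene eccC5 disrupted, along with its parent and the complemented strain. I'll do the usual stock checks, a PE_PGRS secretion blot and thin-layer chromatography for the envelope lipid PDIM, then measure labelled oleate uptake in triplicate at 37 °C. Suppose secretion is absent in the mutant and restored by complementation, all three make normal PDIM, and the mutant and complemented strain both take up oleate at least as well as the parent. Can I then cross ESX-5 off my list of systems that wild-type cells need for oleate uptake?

The inference requires the mutant to be a wild-type cell lacking only ESX-5, so each part of the experiment must be checked for what else it brings. Labelled oleate sticks to a waxy envelope as well as entering it, but ordinary washing and background subtraction deal with that. Albumin binds oleate and Tween 80 releases it, changing the effective concentration, although a shared assay buffer affects all three strains similarly. The disruption could leave residual activity, but absent secretion, restored by complementation, argues well against that.

The mutant also carries its history of selection. ESX-5 is normally essential, or nearly so, in slow-growing mycobacteria, apparently because its substrates help nutrients cross a very impermeable outer membrane. A mutant that grows well enough to distribute may therefore have survived through a second change that makes this membrane leakier. Such a change could admit oleate by a route that wild-type cells lack, concealing the very requirement being tested.

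Loss of PDIM is the obvious candidate, and the chromatography excludes it. However, it does not exclude altered porin-like proteins, other lipid changes or an introduced porin. The secretion blot establishes that ESX-5 is inactive, but says nothing about how the cell tolerates this.

Complementation does not close the gap, because the complemented strain is made from the mutant and inherits any suppressor. If ESX-5 is irrelevant, both strains should match the parent. If ESX-5 is needed but bypassed, both should match or exceed it. The proposed result fits either explanation, and triplicates cannot separate them. Separation requires removing ESX-5 from cells that have had no opportunity to adapt.

No, ESX-5 should stay on the list. A compensating permeability change is unproven, but it is a substantial risk, and the result would show only that this mutant background takes up oleate without ESX-5. Test the wild-type requirement by inducibly depleting EccC5 in the parent, measuring uptake once secretion has fallen but before growth or viability declines.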